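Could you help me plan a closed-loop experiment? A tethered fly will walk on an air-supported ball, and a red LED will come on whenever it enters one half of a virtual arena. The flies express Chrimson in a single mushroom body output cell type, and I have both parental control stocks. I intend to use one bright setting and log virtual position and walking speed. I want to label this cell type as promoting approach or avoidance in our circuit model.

Time spent in your lit zone will come from three things together: the response to activating the cells, the response to light itself, and the fly's ability to walk out again. All three can depend on brightness. In light preference assays, activating MBON-γ2α′1 or MBON-β′2mp has opposite effects in dim and bright light, even relative to controls. The cause is unknown, as is whether this extends to other cells or to a ball rig. One bright setting could therefore give your model a sign that holds only at that setting.

1. Make intensity a factor in the design. This matters most and is worth the extra flies. Start with 1, 5, 10, 20 and 50% of maximum.

2. Measure irradiance where the tethered fly sits, and log pulse pattern and exposure duration. A percentage on your LED will not match the same percentage in a diffused chamber.

3. Run both parental controls at every level. Control flies avoid very dim red light and approach brighter light in preference assays, so you cannot assume one baseline.

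4. Inspect the speed traces. Strong activation sometimes impairs movement, and a fly stalled in the lit zone would look attracted. Treat choice scores at such a level as invalid.

5. Score each fly as (lit time − dark time)/total time, and compare it with controls at the same intensity.

6. Fit genotype, intensity and their interaction. You need the interaction to say that the effect changes with brightness, since significance at just one level does not show that.

7. Repeat any isolated effect with new flies. If all levels are null, verify that Chrimson works in these cells before interpreting the result.

Report the whole series. If the sign agrees across valid levels, enter it in your model for that irradiance range. If it reverses, enter both signs with their irradiances.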